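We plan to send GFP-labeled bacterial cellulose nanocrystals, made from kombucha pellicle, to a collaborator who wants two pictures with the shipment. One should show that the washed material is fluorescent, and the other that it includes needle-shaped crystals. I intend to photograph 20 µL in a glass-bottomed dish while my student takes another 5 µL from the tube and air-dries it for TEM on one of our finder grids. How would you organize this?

I would do it just as you describe, with ordinary drying.

The thing I looked for was whether any crystal has to be recognized in both pictures. When these labeled crystals are deposited from water, mapped wet and then dried, they change position and often gather into clumps, so the map stops identifying them. For that kind of work I would deposit them in 1% gelatin. But your dish and your student's grid hold different portions of the suspension, and each picture answers its own question about the batch. Where a crystal ends up on the grid affects neither answer.

Keep the dish sample wet, since drying dims it considerably, and photograph unlabeled crystals at the same settings for comparison. Have your student apply the other portion, blot it, stain it if that is your custom, and let it dry. If some areas are crowded, look at isolated crystals or the edges of clusters, where outlines are clear. There is no need to record finder coordinates.

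Prepare the grid straight from water and send the two pictures.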